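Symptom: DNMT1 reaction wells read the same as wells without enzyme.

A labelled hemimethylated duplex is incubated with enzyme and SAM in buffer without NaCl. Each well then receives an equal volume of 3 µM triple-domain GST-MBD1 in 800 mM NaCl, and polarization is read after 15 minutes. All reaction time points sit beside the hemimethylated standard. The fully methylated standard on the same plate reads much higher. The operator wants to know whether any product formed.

Interpretation: Little or no product formed. A flat time course can mislead when tandem MBD1 is used near 150 mM NaCl without competitor DNA, because it then binds substrate and product about equally. Here, mixing gives 400 mM NaCl and 1.5 µM protein, which are suitable conditions for distinguishing the pair, and the standards are well separated. Troubleshoot the enzyme reaction in the ordinary way.

Action:

1. Verify the enzyme dilution, buffer pH and incubation temperature.
2. Repeat with fresh SAM, which degrades during storage.
3. Run a fresh DNMT1 aliquot alongside a lot known to be active.
4. If conversion remains low, increase the enzyme concentration or extend the incubation.
5. Include wells lacking SAM to confirm that any rise depends on methyl transfer.

Leave the detection mix as it is, since another salt titration will not restore missing activity.

Verification: Laboratories differ in how well these detection conditions work for them. Keep both standards on every plate, and confirm their separation before accepting a negative result.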